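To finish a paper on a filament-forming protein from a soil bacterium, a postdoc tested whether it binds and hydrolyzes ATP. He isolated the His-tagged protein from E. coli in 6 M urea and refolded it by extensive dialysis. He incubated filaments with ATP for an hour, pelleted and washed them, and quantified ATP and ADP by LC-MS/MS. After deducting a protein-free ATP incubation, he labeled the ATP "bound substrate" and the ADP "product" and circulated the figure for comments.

Both labels assume that the filaments started empty. Host ATP and ADP can stay with a protein through urea and dialysis, and his blank cannot detect them. The essential addition is protein that never received ATP. Evidence on retention is slim and suggests traces, so he must measure each preparation.

1. Extract a portion straight after purification.
2. Set up replicate incubations of protein with ATP (A), ATP alone (B), the same protein batch without ATP (C), and buffer (D).
3. Withdraw unseparated aliquots at time zero and at intervals. Pellet and wash the remainders identically, and measure recovered protein.
4. Extract with 80% methanol containing labeled internal standards.
5. Calibrate in a verified nucleotide-free matrix. A curve made in filament extract must be treated as standard addition. Inject solvent before ATP-free controls, and separate ATP from ADP chromatographically, since source fragmentation of ATP mimics ADP.
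6. For each nucleotide, in moles, calculate total occupancy as (A − B)/monomer recovered in A, and baseline as (C − D)/monomer recovered in C. Report both and the net gain, total minus baseline. Additional binding requires a gain larger than replicate uncertainty.
7. If the baseline is negligible beside the signal, the correction can be dropped. If it is substantial, detect replacement of host nucleotide using ATP labeled differently from the internal standards.
8. Obtain ADP formation rates from the unseparated aliquots. Turnover is (rate A − rate B − rate C)/monomer concentration.
9. Check turnover by phosphate release, a mock purification, and active-site mutants, each with its own baseline. Mutants may stay partly active, and EDTA may not stop an unusual ATPase, so neither supplies a blank.

The revised legend should call the occupancies lower bounds, because nucleotide escapes during washing. A complex that falls apart quickly needs an equilibrium measurement instead.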